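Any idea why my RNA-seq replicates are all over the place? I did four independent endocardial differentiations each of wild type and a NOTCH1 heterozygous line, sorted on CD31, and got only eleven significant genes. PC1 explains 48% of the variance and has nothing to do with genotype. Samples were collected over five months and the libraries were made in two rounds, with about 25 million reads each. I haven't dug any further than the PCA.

My best bet is a batch effect from library round or differentiation date. Check in this order:

- Colour the PCA by round, date, RNA integrity and mapping rate. If batch tracks PC1, use ~ batch + genotype on raw counts in DESeq2, or block by differentiation if the lines ran in pairs.
- Inspect PC1 loadings. CD31 sorting also collects vascular endothelium, so CLDN5 and PDGFB opposing endocardial LEPR and ADGRG6 suggests a varying vascular fraction. COL1A1, TAGLN, TNNT2 or PTPRC suggest other contaminants.
- Verify genotypes in the reads to exclude swaps.

Your depth is fine, and heterozygous effects may be modest, so also try ranked gene set testing and inspect HEY1, HEY2 and HES1. If the variation remains unexplained, try one or two surrogate variables with sva. Failing that, repeat with paired differentiations, CD31/CD144 sorting and one library round. If vascular content varies, pilot a CD144+ LEPR+ CLDN5− sort on both lines, using an extracellular-epitope CLDN5 antibody and confirming enrichment by qPCR.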